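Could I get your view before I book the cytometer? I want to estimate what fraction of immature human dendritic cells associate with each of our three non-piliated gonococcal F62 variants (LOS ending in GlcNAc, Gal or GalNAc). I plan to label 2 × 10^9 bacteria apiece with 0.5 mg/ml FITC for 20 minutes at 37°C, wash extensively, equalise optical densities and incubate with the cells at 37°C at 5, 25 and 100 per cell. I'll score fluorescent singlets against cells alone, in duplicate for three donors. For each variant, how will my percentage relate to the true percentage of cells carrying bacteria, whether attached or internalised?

If your percentages proved wrong despite a clean cells-alone gate, I would look first at labelling, since that control cannot reveal a dim variant. However, FITC reacts mainly with protein amines, and none of your terminal sugars adds a free amine. A variant would have to be dim enough for cells carrying one or two bacteria to fall within autofluorescence. With such heavy labelling of nearly identical organisms, differences should shift intensity much more than percentage positive.

The gate also cannot reveal signal lost after ingestion. Fluorescein dims in acid, but immature dendritic cells acidify their phagosomes relatively slowly. Over roughly an hour, I would expect you to lose only some lightly loaded cells.

In the other direction, live gonococci shed membrane blebs, which could label cells carrying no whole bacterium. Your washes remove those already shed, and a cell would need to collect a fair fraction of a bacterium's label from new ones. That is most plausible at 100 per cell, where many cells will carry bacteria anyway, so use the suspensions promptly.

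For all three variants, your percentage should approximate the true percentage carrying attached or internalised bacteria, probably with a slight undercount at 5 per cell and no substantial bias between variants. Saturation may compress real differences at 100, making 5 and 25 the more informative ratios. I would book the cytometer, keep the incubation to about an hour and run a little of each labelled suspension to confirm similar brightness.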